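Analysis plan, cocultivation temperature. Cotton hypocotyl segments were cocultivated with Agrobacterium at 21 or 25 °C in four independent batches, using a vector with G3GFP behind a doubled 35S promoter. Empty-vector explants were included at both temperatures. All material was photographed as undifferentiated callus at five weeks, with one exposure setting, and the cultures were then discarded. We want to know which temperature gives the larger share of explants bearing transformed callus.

Score each explant as positive if it bears a callus sector clearly greener than the empty-vector background. Set that threshold once, and apply it with the temperature labels hidden.

The choice of fluorescent protein would matter if scoring continued into somatic embryogenesis. G3GFP can turn pale in cotton embryos while sfGFP and Clover stay bright from the same vector and promoter, so an embryo count would first require validation beside one of those proteins. Here every observation comes from undifferentiated callus, where G3GFP is strong, and nothing is regenerated. Ordinary counting is appropriate, and no second reporter is needed.

For each batch and temperature, divide positive explants by all explants plated. Subtract the 25 °C proportion from the 21 °C proportion within each batch. Report the four differences, their mean and a 95% confidence interval, treating the batch as the replicate. Several sectors on one explant count once. A consistent difference will be read as an effect of temperature on the recovery of transformed callus.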